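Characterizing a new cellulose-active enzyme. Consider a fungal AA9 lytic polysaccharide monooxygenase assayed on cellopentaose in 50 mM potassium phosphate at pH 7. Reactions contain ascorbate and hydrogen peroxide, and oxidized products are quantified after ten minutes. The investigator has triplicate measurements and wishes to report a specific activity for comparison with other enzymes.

Dividing product by time conflates speed with survival. In some LPMOs, phosphate hastens inactivation and slows copper reduction roughly tenfold, although slower reduction lowers output only when re-reduction becomes limiting. Record full progress curves in phosphate and MOPS at equal pH and temperature, and report initial rate and total turnover separately. Test lifetime by adding fresh enzyme at any plateau with peroxide remaining; renewed consumption indicates inactivation. Probe reduction by lowering ascorbate from 800 to 25 µM and watching for a widening buffer difference. Evidence is sparse, so test every enzyme individually.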